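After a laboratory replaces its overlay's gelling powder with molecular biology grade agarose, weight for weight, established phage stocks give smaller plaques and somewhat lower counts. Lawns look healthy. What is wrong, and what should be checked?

The overlay is most likely too stiff. Agarose generally gels more firmly than agar at the same concentration, which probably slows phage diffusion, so plaques shrink and the smallest go uncounted. Returning to bacteriological agar is the simplest fix, as even dilute agarose may not match it.

1. Titrate one stock in 0.2, 0.3 and 0.5% agar alongside the original overlay and 0.2, 0.3 and 0.4% agarose, using the same host culture. Phages differ, so find where softening stops raising the count. Start with 0.3% agar, which sets reliably, since conventional 0.5 to 0.75% overlays can themselves undercount severalfold.
2. If counts remain low, add 5 mM each of calcium and magnesium, since agar can supply ions that purified agarose lacks.
3. Check that the overlay is held at 45 to 48 °C, as keeping it hotter to prevent setting can reduce counts.

If counts are also low in the original overlay, check the stocks and host. Keep the chosen recipe fixed, since results from different overlays are not directly comparable.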